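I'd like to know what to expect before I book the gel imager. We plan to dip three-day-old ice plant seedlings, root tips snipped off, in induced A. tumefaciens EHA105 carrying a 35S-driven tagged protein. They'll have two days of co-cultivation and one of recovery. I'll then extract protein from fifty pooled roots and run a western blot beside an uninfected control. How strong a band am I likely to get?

That depends on something your plan takes for granted, namely that the place you open up is the place that will make the protein. Helping a delivery along and hosting its product are separate jobs, and different tissues can do them. When that happens, a sample from the point of intervention can be blank even though the procedure has worked well.

For you, the snip is the help and the roots are the sample. Snipping lifts the proportion of expressing seedlings from roughly two thirds to over four fifths. With EHA105, however, reporter staining lies mainly in the cotyledons, and roots show none. Wound compounds may rouse the bacteria while other tissues are more receptive, but that hasn't been tested. I'd expect little or no band, and you could lose weeks investigating the antibody or the protein's stability.

Make the extract from cotyledons instead. Still snip the roots, but after recovery collect the cotyledon pairs without hypocotyls, blot them and freeze them immediately. Around three quarters of your fifty seedlings should contribute expressing tissue. I can't promise a strong band, because only a small share of their cells may express. Infect a parallel batch with 35S-driven intron-GUS and stain it whole. If your blot is empty, see whether those cotyledons turned blue before you rebuild anything.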